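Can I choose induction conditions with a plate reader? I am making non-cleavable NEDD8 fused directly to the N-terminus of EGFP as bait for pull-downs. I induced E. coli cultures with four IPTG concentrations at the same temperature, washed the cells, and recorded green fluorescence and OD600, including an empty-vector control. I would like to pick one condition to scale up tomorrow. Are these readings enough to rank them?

Yes, they are. Fluorescence badly underreports this kind of fusion when it is expressed in mammalian cells, where the direct junction leaves it almost dark and calls for a spacer. You are expressing it in E. coli, where the direct fusion is fully bright, so keep your construct.

Subtract buffer blanks, divide fluorescence by OD600, and subtract the corresponding empty-vector value. Provided the readings are within the instrument's linear range, choose the condition that combines strong signal with good growth. Check for full-length protein on your usual purification gel.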